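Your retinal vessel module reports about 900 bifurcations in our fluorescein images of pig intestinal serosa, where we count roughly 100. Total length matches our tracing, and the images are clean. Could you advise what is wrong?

The most likely problem is false branching in your widest vessels. Serosal vessels may be wider in pixels than a retinal model expects, so it can trace one as a mesh of small ones, even in a clean image. Tiny loops and spurs add many bifurcations but little length, which fits your tracing.

I can't confirm this without the overlays, so display the mask and bifurcations on one image, zoom in on the thickest vessels first, and check for these patterns:

1. Points strung along or within large vessels indicate spurs or holes. Each vessel should have a single centreline. Smooth the mask, fill small holes, and prune terminal branches shorter than about one vessel diameter. If wide vessels appear hollow or meshed, downsample two to fourfold and rerun, checking that fine vessels survive.
2. Tight clusters at true forks mean each is counted repeatedly. Merge points within about one vessel diameter.
3. Points between paired arteries and veins, or at crossings, mean separate vessels are being joined. Raise the segmentation threshold and review four-way junctions manually.

If the module lacks these controls, export the mask to Fiji, clean it, and use Skeletonize and Analyze Skeleton. Read the junction count rather than junction voxels, which counts several pixels per fork.

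Cleanup may not be enough, so validate the settings on five to ten other hand-counted images, matching positions as well as totals and using the same rule for which fine vessels count. Avoid dividing by nine, since the error will vary with vessel calibre. If disagreement persists, retrain on serosal images or keep the automated lengths and count bifurcations manually.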